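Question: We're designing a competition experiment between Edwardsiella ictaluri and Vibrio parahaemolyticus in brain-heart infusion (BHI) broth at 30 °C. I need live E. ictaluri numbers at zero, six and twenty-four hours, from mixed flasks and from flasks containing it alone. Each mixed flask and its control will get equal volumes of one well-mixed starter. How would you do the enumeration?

Best answer: Unequal starting numbers are what most people fret about, and your shared starter takes care of that. What concerns me is that any plate count requires cells to multiply in isolation, and yours will be more isolated in some samples than in others. Where a medium is mildly toxic, nearby cells of any species may clean it up. The count then reflects a cell's surroundings as well as whether it was alive.

For E. ictaluri, the trouble is probably peroxide in autoclaved or light-exposed agar. Your Vibrio is catalase-positive and could shelter it in mixed spots, leaving the controls disproportionately undercounted. You might conclude that a competitor was harmless, or even helpful.

Plain BHI agar can give patches of E. ictaluri instead of colonies, whereas adding bovine liver catalase restores colonies you can count. Autoclave the agar, let it reach 45–50 °C, and gently mix in fresh, filter-sterilized enzyme to 100 U/mL. Pour promptly and refrigerate in the dark. Spot tenfold dilutions from three or more flasks per condition on one batch, incubate at 30 °C, and check the next morning and at 48 hours.

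E. ictaluri should be recognisable by its yellowish colonies, but confirm that with each species plated alone. If the Vibrio overgrows it, add a selective agent alongside the catalase. Measure that medium's recovery against nonselective catalase agar, because two unsupplemented media could agree simply by failing together.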